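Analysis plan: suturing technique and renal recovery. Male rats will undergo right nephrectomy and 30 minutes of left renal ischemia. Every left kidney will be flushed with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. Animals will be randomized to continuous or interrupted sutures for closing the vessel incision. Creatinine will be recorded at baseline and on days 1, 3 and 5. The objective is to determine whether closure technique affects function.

We considered whether the perfusate could be mistaken for poor surgery. That concern arises with cold saline, which can leave more lasting damage than a short warm clamp, although findings vary between laboratories and saline users should verify it against unflushed controls. Both arms here receive the same preservation solution at 4 °C, so the standard analysis applies. We will model log creatinine with technique, day and their interaction as fixed effects and rat as a random effect. We will report between-technique ratios with 95% confidence intervals and two-sided tests.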